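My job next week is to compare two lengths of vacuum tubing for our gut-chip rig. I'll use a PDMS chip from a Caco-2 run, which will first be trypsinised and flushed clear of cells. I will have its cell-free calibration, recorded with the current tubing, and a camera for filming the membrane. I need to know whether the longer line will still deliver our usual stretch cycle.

Do I need to allow for tissue? Attached mature epithelium can slow recoil without noticeably affecting static stretch, although results depend on the lab and I'd check that locally before relying on it. This chip will have no epithelium left, so there is no tissue delay to consider.

The cell-free calibration applies directly to the current line. I'll run the same cycle through both lines, track the pores, and compare peak strain and return to rest. If the longer tubing matches within repeat scatter, I'll install it and record its own baseline.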